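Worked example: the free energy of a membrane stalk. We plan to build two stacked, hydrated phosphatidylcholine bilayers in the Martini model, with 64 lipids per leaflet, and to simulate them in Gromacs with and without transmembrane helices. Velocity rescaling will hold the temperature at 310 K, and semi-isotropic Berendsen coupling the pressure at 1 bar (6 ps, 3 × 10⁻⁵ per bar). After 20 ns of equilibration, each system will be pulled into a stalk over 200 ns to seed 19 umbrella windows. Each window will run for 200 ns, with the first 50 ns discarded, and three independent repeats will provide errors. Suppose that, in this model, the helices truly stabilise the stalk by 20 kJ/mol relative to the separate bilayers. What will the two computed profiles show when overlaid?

My first thought goes to the Berendsen barostat, which gives the right mean pressure but suppresses volume and area fluctuations. Could that distort a free energy difference of 20 kJ/mol, nearly 8 kT? Semi-isotropic coupling still lets the area and height relax as the stalk forms, and the cost of a stalk comes mainly from local lipid rearrangement and dehydration. I would expect an ensemble error of roughly kT or less, much of it common to both systems. That is too small to change the picture.

Next I wonder whether the windows remember the pulling that seeded them. To hide the effect, that memory would have to persist beyond the discarded 50 ns and differ greatly between systems. Martini lipids rearrange locally within nanoseconds to tens of nanoseconds, and the patch is only about 6.5 nm wide. Helices move more slowly, but they have little distance to cover during a 200 ns pull and another 200 ns per window. With a coordinate that tracks the connection between bilayers, I expect modest scatter rather than serious hysteresis.

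So I expect the calculation to recover the stabilisation. With both profiles zeroed at the separate bilayers, they will start together and diverge as the lipid connection forms, and the helix curve will lie about 20 kJ/mol lower in the stalk region, give or take roughly a few kJ/mol. Any barrier will probably also be lower, though not necessarily by the full amount, and the stalk may still lie above zero in both curves.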